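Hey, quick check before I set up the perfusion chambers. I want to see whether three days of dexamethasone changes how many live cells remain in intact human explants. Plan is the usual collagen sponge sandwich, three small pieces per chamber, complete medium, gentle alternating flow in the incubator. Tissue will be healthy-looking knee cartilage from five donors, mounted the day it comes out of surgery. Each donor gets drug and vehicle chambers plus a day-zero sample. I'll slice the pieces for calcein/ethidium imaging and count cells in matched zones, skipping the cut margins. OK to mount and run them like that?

Explant perfusion relies on cells surviving by diffusion once their blood supply is gone, so my first concern is whether the centres would starve. Articular cartilage is already avascular, though, and its sparse, largely glycolytic chondrocytes normally live on diffusion at low oxygen. Small pieces mounted on the day of surgery should tolerate three days well.

Does the sandwich ask anything of the tissue that cartilage can't provide? The pieces needn't attach to the sponge or grow into it, since the cells stay in their own matrix, which also shields them from gentle flow. They will lose joint loading, but over this interval I would expect that to affect matrix metabolism much more than survival. Dexamethasone is small and uncharged, so it should penetrate well within the exposure, and I see little reason for a collagen sponge to deplete it seriously. Any serum in the medium could contribute a little glucocorticoid, but both arms share that background.

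Then there is the readout. Dense matrix can limit staining and imaging depth, which slicing addresses. Cutting kills nearby chondrocytes, but those margins are excluded. Cell density varies with depth, and healthy-looking surgical cartilage varies between patients, so the matched zones and within-donor comparisons matter. Dead cells that lose their nuclei could escape ethidium staining, yet counting the live cells remaining avoids relying on that signal, and the day-zero sample shows losses from culture itself. Five donors may miss a subtle effect, though that is no fault of the mounting.

I don't find a likely failure specific to this tissue, and I'm quite confident the setup suits the question. Yes, mount and run them as described.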